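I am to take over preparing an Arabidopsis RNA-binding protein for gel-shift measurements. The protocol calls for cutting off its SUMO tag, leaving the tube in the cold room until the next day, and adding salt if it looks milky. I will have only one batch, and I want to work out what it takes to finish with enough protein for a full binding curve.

Milkiness could mean condensates, and this protocol assumes both that salt will clear them and that waiting costs nothing. Purified yeast Edc3 and Pat1 give me reason to doubt that. Their condensates withstand NaCl and glycerol, though not every dose has been covered, and they dissolve in arginine. Even yeast Dhh1, which yields to all three, needs more arginine after a day than after an hour.

I will cleave a small sample and watch for condensation. At one hour and at 24 hours, I will give aliquots buffer, NaCl, glycerol or increasing arginine, holding pH and protein concentration constant. After imaging and spinning, I will check each supernatant on a gel and for RNA binding. Never-condensed protein with each additive will show whether the additive itself spoils the shift.

Can I count on arginine working? No. Its effect on those yeast proteins may not carry over to a plant protein or to my stock concentration, and clearing does not guarantee activity.

I will hold the batch until the pilot gives active protein, then treat it promptly with salt or glycerol if they suffice, or with the least arginine that works.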